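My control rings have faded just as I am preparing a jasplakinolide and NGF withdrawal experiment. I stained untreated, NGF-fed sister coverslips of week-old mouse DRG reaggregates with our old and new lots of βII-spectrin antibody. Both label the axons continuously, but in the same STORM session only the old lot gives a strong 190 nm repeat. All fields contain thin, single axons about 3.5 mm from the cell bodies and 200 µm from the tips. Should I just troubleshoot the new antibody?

Yes, the antibody is the sensible suspect. Weak periodicity in healthy DRG cultures can also come from imaging close to the cell bodies, where limited evidence suggests that the pattern is normally less distinct. That would matter if one lot had been imaged proximally and the other distally. Your fields all lie in the same distal zone, and the old lot shows that rings are detectable there.

Run a dilution series of the new lot beside the old one, keeping fixation, secondary antibody, imaging buffer and acquisition settings constant. Compare background and localization density. For each axon, calculate the autocorrelation peak near 190 nm minus the trough near 95 nm. Adopt a dilution that matches the old lot, or replace the new lot if none does.

That score is adequate for these untreated, continuously labeled axons. Coverage becomes a separate question once you add jasplakinolide, because at 10 µM it can clear spectrin from some stretches while preserving rings elsewhere. It plays no part in your present problem.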